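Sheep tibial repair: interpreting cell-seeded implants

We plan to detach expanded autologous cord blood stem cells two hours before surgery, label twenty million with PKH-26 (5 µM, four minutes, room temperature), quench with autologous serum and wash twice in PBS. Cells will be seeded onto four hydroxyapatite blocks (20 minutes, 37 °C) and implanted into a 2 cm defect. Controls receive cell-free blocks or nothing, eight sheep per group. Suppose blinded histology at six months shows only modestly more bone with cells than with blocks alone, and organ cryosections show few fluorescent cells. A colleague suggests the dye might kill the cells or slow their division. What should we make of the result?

Let's start with what PKH-26 labelling relies on. It was developed largely for tracking blood cells in suspension, and needs an intact lipid membrane, dispersed cells and a brief, controlled exposure. Our detached cord blood cells meet those conditions. Five micromolar for four minutes, followed by serum quenching and washing, is an ordinary, mild protocol.

To hide a large repair benefit, the dye would have to kill or arrest a substantial share of the cells. Overloading membranes can do harm, but we would expect little loss at this exposure, and each division reduces the dye load further. Nothing about these cells suggests unusual sensitivity. A viability and growth comparison with an unlabelled aliquot would answer our colleague cheaply, but we don't need toxicity to explain the result. Hydroxyapatite already supports host bone ingrowth, and many implanted cells die in a graft that initially has no blood supply.

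The method also relies on cells keeping enough dye to be seen, which is less secure over six months. Dividing cells fade, and macrophages can acquire dye from dead ones. We would expect sparse organ fluorescence from locally implanted cells anyway, so it is no evidence of poisoning.

We should take the bone result at face value: the cells, delivered this way, add a modest benefit over blocks alone, and the dye is unlikely to have masked a larger one. The organs show little persisting label, which fits limited spread but cannot count surviving descendants or exclude earlier migration.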